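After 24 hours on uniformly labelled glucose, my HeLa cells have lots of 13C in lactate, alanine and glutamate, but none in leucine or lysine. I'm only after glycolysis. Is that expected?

Yes, that's exactly what you should see. Leucine and lysine are essential amino acids, so HeLa cells take them from the medium and can't build them from glucose. Lactate and alanine come straight from pyruvate, while glutamate picks up label through the TCA cycle. Your unlabelled leucine and lysine are a handy negative control: after natural abundance correction, they should be essentially all M+0.

For glycolysis, look at M+3 in lactate and pyruvate, and in 3-phosphoglycerate if you can detect it. Divide by the M+6 fraction of glucose in your medium to estimate how much of each pool came from glucose. Ordinary serum brings in unlabelled glucose and lactate, and many media contain pyruvate, so use dialysed serum and pyruvate-free medium for the cleanest numbers.

Your 24-hour samples tell you where the carbon came from, but say little about speed, because glycolytic intermediates label within seconds to minutes. If the source is all you need, you can use the data as they are.

To compare rates, I'd add fresh medium, sample it at about 0, 2, 4 and 8 hours, and measure glucose consumption and labelled lactate release against standards, normalised to cell number. Include a cell-free well to correct for evaporation and background lactate.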